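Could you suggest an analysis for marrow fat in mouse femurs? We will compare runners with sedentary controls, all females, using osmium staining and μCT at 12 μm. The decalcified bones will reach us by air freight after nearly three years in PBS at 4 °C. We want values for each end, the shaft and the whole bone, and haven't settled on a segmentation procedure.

Any procedure you choose will rely on old, well-travelled specimens having kept their contents. When a casing opens, the material near the opening can drain away while remote parts look perfect, and software reports the loss as a low value.

In tibiae with a similar history, the proximal cortex can rupture and release marrow. Proximal and total fat fall, while distal fat appears unchanged. Storage and flight are only suspected causes, and I can't say whether femurs fail, or where. If yours do, you could miss an exercise effect, or invent one if more runners' bones break.

Make inspection your first step, and don't accept good staining at one end as a substitute. Hide the group labels, adjust contrast until the faint cortex shows, and examine cross-sections along the entire femur. Mark each bone ruptured if it has a split wall with absent or protruding marrow, before interpolating any contours. Then apply a single threshold and compare ruptured with intact femurs in each region, within each group. Use intact bones for whole-bone fat and for every region that is damaged or reads low in the ruptured ones.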